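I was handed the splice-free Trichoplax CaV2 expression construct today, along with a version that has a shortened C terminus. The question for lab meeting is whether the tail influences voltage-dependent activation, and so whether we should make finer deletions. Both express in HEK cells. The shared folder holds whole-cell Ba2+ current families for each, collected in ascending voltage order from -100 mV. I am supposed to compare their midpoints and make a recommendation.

My recommendation depends on those curves, and I cannot trust them yet. Wild-type Ba2+ currents dwindle over successive pulses, so the later, more positive steps will read low. If the deletion merely changes that dwindling, I could mistake it for an activation shift. Longer pauses will not rescue me, because the loss continues with a full minute at -100 mV.

I need to rerecord with 50 ms at -200 mV directly before each test step, which stops the decay in the wild type. Both constructs will get the same sweep: a baseline at -100 mV, the prepulse, 200 ms at a voltage from -50 to +80 mV, and 30 s back at holding.

I don't know whether the shortened channel responds the same way. I will first repeat +10 mV steps on each construct, with and without the prepulse, watching leak and plotting peaks in order. Once both are flat with the prepulse, I can fit midpoints, expecting wild type near -10 mV in 20 mM Ba2+. Only a shift that remains then would justify more cloning.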